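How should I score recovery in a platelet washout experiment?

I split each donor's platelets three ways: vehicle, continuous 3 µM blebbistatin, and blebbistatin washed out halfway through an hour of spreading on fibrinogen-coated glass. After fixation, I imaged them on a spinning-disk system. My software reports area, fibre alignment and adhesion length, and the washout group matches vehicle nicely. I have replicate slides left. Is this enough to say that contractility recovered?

Your images arise from structures that platelets can apparently assemble with very little myosin activity. Partial inhibition leaves their dimensions nearly intact while loosening their contents, and a spinning disk cannot resolve that nanoscale organisation. Your continuously treated cells probably match vehicle too, in which case the match says nothing about recovery.

Stain all three arms together and acquire super-resolution images under identical conditions. With STORM, group vinculin localisations inside adhesions by DBSCAN, trying a 17 nm radius and 15 points before fixing the parameters on controls. Calculate each cluster's area and divide its localisations by that area. With STED, obtain median myosin IIA cluster intensity per cell, and divide background-subtracted phalloidin intensity integrated across each bundle by its width.

Continuous treatment should give broader, less dense vinculin clusters, fainter myosin and less actin per width. Establish that separation first, then ask whether washout returns these values towards vehicle, using blinded regions and paired donor summaries.

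Evidence for these markers is sparse, and their reversibility should not be assumed. Test recovery of force directly on microposts as well.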